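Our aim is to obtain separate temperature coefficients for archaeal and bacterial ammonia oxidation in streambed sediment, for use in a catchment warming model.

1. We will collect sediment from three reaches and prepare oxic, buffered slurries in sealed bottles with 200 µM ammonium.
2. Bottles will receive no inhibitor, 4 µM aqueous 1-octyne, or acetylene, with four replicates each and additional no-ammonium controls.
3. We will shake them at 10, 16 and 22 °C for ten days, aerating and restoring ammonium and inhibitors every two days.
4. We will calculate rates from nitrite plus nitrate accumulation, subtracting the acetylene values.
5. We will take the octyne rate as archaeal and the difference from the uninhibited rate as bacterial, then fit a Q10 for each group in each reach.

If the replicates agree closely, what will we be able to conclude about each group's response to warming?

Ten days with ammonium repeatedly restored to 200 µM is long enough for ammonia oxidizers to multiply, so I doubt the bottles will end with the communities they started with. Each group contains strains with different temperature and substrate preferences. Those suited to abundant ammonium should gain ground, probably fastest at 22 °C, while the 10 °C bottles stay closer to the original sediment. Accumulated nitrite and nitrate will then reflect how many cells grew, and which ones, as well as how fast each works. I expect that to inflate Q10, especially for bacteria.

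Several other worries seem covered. Buffering and aeration protect pH and oxygen, and acetylene corrects for background production. None of the controls, though, tests the assumption in step 5 that only archaea work under octyne. Could bacteria stay active despite redosing? Sediment may take up the inhibitor, or its bacteria may tolerate this dose, and either could matter from the first hour. Where bacteria dominate, even a modest surviving fraction could outweigh the archaea, and a change in inhibition with temperature would pass for an archaeal response to warming. Four bottles of the same slurry would agree on that error.

As planned, you can report Q10 values only for octyne-resistant and octyne-sensitive nitrification, noting that the former may include bacteria. Before giving the model separate archaeal and bacterial values, I would measure bacterial amoA by qPCR at the start and end of each treatment, for every reach and temperature. If it rises under octyne while nitrate accumulates, the partition has failed there. Keep the ten days for that check, but take the rates from early linear accumulation so that enrichment doesn't inflate them.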